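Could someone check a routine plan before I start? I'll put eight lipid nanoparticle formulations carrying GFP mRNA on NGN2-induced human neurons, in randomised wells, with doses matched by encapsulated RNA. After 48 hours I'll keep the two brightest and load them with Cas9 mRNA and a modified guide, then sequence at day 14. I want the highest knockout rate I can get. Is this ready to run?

Best answer: People will ask whether unequal encapsulation skews your doses, but matching on encapsulated RNA takes care of that.

Look instead at how your qualifying round tests a different task from your final. Whenever a cheap filter comes before the real assay, anything that is good only at the real task disappears unseen. A careful final can't recover it.

Your filter rewards expression of a single short mRNA, and your final needs a long mRNA and a guide to work together. The best editor could be among the six you discard, and you would still get a convincing winner from the remaining pair.

GFP really can misrank these particles for editing, even in the very same neurons. One with roughly a quarter of the brightness can edit over twice as well. That may reflect how the different RNAs are packed or released, and how common it is isn't known, so I can't give you a safe brightness cutoff.

Change that one step. Let GFP confirm delivery and warn of toxicity, then take the dim formulations forward with the bright ones, in small batches. Use the same guide throughout, at a 1:1 mass ratio with Cas9 mRNA. Try 125 ng total RNA per 20,000 cells in 100 µL and one lower dose, with three or more wells apiece. Make your cut on day-14 indels and viability, and confirm it with new particles and another differentiation.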